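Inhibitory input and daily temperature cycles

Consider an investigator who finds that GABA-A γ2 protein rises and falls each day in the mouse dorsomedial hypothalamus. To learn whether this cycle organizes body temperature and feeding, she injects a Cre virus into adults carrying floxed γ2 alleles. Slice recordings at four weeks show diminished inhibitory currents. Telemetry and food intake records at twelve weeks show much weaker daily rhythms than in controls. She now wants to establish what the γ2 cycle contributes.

An early recording cannot establish what is present two months later. Sustained disinhibition can kill adult neurons, so that an intended activation becomes a lesion by weeks eight to twelve. Dead neurons and living, unresponsive neurons can both yield flat rhythms. The work therefore has six steps, of which the second and fourth matter most.

1. List cell loss among the predicted mechanisms, and use the region's known lesion phenotype to anticipate its effects. A healthy developmental knockout is no reassurance, since young circuits may compensate.

2. Reserve animals for histology at about four, eight and twelve weeks, always covering the endpoint. Stain for cleaved caspase-3 and count neurons independently of the viral reporter. Recordings sample only survivors. Include Cre-injected wild types to reveal vector toxicity.

3. Record physiology before degeneration begins, and compare the two onsets. Once neurons die, the phenotype cannot be assigned specifically to altered signaling.

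4. Test the cycle by replacement. Combine the floxed allele with a Cre-activated constitutive copy, such as a Rosa26 lox-stop-lox knock-in. Inject Cre in adulthood, because replacement during development can leave no phenotype. The aim is to retain inhibition while removing its daily variation.

5. Verify that protein is near normal and constant at four times of day, that inhibitory currents persist without a day–night difference, and that cells survive to the end.

6. Separate responsiveness from mean activity by clamping activity low with Kir2.1 in one group and high with NaChBac in another. Check survival in each, and compare c-Fos after fasting and after two hours of refeeding. If both clamps abolish a response seen in controls and share a phenotype, lost responsiveness is implicated.

Chronic excitation does not always kill. The evidence for degeneration is largely qualitative and concerns γ2 in the paraventricular nucleus, with excitotoxicity only inferred. The investigator must establish the time course in her own region.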